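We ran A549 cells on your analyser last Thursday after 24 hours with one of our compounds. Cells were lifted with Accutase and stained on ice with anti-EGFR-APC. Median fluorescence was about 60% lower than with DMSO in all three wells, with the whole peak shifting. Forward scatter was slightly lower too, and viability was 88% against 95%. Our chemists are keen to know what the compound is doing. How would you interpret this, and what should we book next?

My best bet is that the compound is driving EGFR off the surface, although this stain alone can't show how. Cell stress can trigger internalisation through p38, and your scatter and viability suggest mild toxicity. Slight shrinkage is unlikely to explain a 60% drop.

I'd book two analyser sessions and run a western alongside:

1. Compare surface staining with total EGFR in fixed, permeabilised cells at 1, 4 and 24 hours. Early surface loss with preserved total indicates internalisation. Use EGF at 100 ng/mL for 30 minutes as a positive control. Also add compound to untreated cells during staining on ice to check for interference with antibody binding.
2. Run six concentrations with annexin V, an unrelated surface marker and ideally an inactive analogue. Selective EGFR loss at nontoxic doses argues for a specific effect, while rescue by a p38 inhibitor points to stress.
3. Blot for total EGFR, saving cells for qPCR. If protein and transcript both fall, suspect reduced synthesis. If only protein falls, try rescuing it with 100 nM bafilomycin A1 or 10 µM MG132 for four to six hours to test degradation.

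Gate on live singlets and repeat on three separate days. For now, tell the chemists that surface EGFR staining fell about 60% in one experiment, with the mechanism still open.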